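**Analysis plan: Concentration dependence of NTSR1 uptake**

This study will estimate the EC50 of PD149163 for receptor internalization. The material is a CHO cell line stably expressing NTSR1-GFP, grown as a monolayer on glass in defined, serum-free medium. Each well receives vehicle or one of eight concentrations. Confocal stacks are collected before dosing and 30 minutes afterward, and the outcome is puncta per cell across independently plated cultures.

Predose counts will serve directly as the baseline. In acute brain slices, cutting probably releases neurotensin that internalizes receptors early, which justifies recovery in an antagonist. These CHO monolayers are never sliced and contain no peptide-releasing neurons, so no antagonist pretreatment will be used. Any residue could also shift the EC50. We will calculate each well's change in puncta per cell, subtract the matching vehicle change, and fit a four-parameter logistic curve for each culture. Mean log EC50 will be reported with its confidence interval.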